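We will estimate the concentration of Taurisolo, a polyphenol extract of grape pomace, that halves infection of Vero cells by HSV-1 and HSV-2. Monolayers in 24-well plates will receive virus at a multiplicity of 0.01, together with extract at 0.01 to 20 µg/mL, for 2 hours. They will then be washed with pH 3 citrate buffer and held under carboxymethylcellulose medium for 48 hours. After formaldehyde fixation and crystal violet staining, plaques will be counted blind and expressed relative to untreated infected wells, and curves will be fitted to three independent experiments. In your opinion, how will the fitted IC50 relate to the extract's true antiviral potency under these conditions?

Plaque reduction measures how many virions establish infection. The extract is present during adsorption, and the citrate wash inactivates virus left outside, so this format mainly detects virion inactivation or blocked attachment and entry.

Host cell damage could also reduce plaques, but two hours at no more than 20 µg/mL, followed by washout, is a mild exposure for grape polyphenols. Damage sufficient to halve plaque numbers should also show as thin or missing monolayer on staining. Toxicity is therefore unlikely to distort the curve.

With countable control plaques and doses bracketing 50% inhibition, the fitted IC50 should fairly estimate potency against each virus during this two-hour co-exposure.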